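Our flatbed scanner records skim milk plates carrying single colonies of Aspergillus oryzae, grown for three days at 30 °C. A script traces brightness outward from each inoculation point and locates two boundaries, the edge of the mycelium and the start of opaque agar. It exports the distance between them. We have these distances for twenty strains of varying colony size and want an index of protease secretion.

The exported distance is the gap between two moving fronts. Let r be the colony radius and p the radius out to which protein has been cleared. Since mycelium hides the agar it covers, the visible width is

w = max(0, p − r).

At 30 °C, both radii increase. If r keeps pace with p, then w is zero even with abundant secretion, and fast spreaders are likely to lose most. Better resolution cannot recover a gap that does not exist. Scanning earlier reduces r, but also reduces p, since little enzyme has accumulated.

We therefore need an interval in which only p increases. At 4 °C, growth essentially stops, whereas secreted enzyme still diffuses and digests slowly. If clearing advances by d during that interval, then

w = max(0, p + d − r).

A halo emerges once p + d exceeds r. Because d builds slowly and depends on time, the interval must be long and equal for all strains. The procedure follows.

1. Spot about 1,000 conidia on replicate plates matched in depth and nitrogen source. Omit nitrate to detect weak producers.
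2. Grow for 3 days at 30 °C, then mark the edges and scan.
3. Hold at 4 °C for 7 days, protected from drying.
4. Rescan on day 10. Export colony diameter C, outer clearing diameter H, and w = (H − C)/2.

Test the assumptions by scanning pilot plates during the hold. The radius r should stay fixed, a known producer should clear beyond it, and uninoculated agar should stay opaque. If colonies leave too little room, shorten growth for every strain.

The derivation supplies neither optimal timings nor proof that small differences are resolvable. Moreover, d depends on enzyme mobility and cold activity as well as amount. Treat w as a rough index, and verify important differences in supernatants at the relevant pH and temperature.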